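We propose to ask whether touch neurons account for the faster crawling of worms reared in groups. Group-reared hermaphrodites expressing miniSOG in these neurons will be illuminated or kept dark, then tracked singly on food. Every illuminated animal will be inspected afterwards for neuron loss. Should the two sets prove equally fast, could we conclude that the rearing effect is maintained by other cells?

Most reviewers would worry about incomplete killing, but inspecting every animal covers that. My concern is that the sole comparator is engineered too. Whenever a control shifts the readout in the treatment's direction, that shift is silently deducted from the result. A published neutral insert in a splicing reporter, for instance, can harbour a suppressing motif, so that real suppressors appear to do nothing.

Your dark animals occupy that insert's position. If they have already lost the speed these neurons supply, killing will remove little more, and you will wrongly credit other cells.

Expression of miniSOG in touch neurons can cause a crawling defect without illumination. This is unexplained and not seen consistently across laboratories, so please check it. Add group-reared, transgene-free worms of the same background, with and without light, and a mec-4 mutant. Keep all the hermaphrodites undisturbed on food, where touch-related lethargy shows best. If dark carriers trail dark noncarriers, obtain another line before drawing any conclusion from equal speeds.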